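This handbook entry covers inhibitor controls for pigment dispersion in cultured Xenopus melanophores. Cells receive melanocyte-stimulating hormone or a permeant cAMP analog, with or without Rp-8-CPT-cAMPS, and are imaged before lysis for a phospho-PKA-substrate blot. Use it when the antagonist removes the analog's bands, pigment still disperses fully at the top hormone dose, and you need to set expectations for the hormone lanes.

1. Predict a partial loss of hormone-evoked bands, even though dispersion is complete. Moving pigment may take only a fraction of the available PKA activity, whereas the lysate reports substrates throughout the cell. Copying the imaging result would underestimate inhibition on the blot.

2. Choose hormone and analog doses that give similar uninhibited phosphorylation. Otherwise, a difference in sensitivity could simply reflect unequal stimulation.

3. Normalize for loading and subtract basal signal. Divide the increase with antagonist by the increase without it, then subtract that ratio from one. This gives the blot its own measure of inhibition.

4. Run full hormone curves for both readouts, with and without antagonist. A competitive inhibitor can move the dispersion curve a few-fold to the right while leaving its plateau intact, so the top dose can conceal its action.

5. Treat these expectations as provisional, because they rest on limited work in mammalian smooth muscle. If your curves show little reserve for dispersion, pigment and bands may respond to inhibition together.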